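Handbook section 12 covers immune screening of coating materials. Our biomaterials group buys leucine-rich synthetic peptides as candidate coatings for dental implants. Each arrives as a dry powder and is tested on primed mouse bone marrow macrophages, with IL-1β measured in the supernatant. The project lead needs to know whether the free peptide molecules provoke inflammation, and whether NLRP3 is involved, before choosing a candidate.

Dissolve hydrophobic candidates directly in neat DMSO, and look for particles before interpreting IL-1β. Synthetic candidalysin in water can be mostly microparticles, which mask potency and may themselves trigger NLRP3. That evidence is narrow and varies between laboratories, so verify it for our peptides and cells.

1. Prepare 1 mM using DMSO in µL = 1,000,000 × net mg ÷ molecular weight. Solvent added after water may not clear particles.
2. Make 100× doses in DMSO, dilute 1:50 in serum-free medium, and add 50 µL to 50 µL in each well. This holds DMSO at 1%, which controls must match and cells must tolerate.
3. Pilot 0.1–10 µM for three hours, measuring LDH too. Choose a rising dose, looking first at 1 µM and below, because cytotoxicity may depress IL-1β.
4. Inspect dilutions at 200× beside vehicle and a soluble peptide, because microparticles can escape the naked eye.
5. Pretreat for one hour with 2 µM MCC950, including a nigericin control. Dependence found only in particulate preparations suggests an artefact.
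6. Immunoblot for 17-kDa IL-1β, because ELISA may also detect precursor.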